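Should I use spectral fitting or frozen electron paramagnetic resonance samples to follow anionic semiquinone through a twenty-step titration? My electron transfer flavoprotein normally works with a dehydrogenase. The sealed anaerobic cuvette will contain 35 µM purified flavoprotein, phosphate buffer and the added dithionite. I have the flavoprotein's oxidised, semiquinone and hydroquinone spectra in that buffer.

Fit the spectra only if you can trust what the fit isn't allowed to change, because mistakes there get absorbed by the estimates. Free energy curves fitted with their noise fixed too low, for example, compensate by growing spurious wiggles.

The corresponding danger for flavins is that a bound partner can reduce the radical's absorbance, even while boosting its yield, so that references from free protein count too little. That takes a partner in the sample, and your dehydrogenase won't be in the cuvette. Your references describe exactly the species you will have.

So go with fitting. Let each addition equilibrate, correct for dilution, and fit all three redox states to get the semiquinone concentration at every step.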